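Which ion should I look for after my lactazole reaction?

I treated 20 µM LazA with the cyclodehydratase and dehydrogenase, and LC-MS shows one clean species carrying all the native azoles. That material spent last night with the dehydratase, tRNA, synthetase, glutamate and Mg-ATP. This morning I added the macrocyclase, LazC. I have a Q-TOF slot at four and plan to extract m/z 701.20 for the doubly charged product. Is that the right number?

Expect your main peak at m/z 692.20, provided dehydration finished overnight. That is Dha4-lactazole, 18 Da lighter than the native compound.

Correct azoles do not protect the remaining serines. With no LazC present, the dehydratase converts all five, including the one that normally survives. Ring closure probably outruns that slow site when LazC is available, although this explanation is inferred from endpoints.

If you saved a sample before adding LazC, compare it with the azole intermediate. A loss of about 90 Da means five dehydrations, whereas the native pattern loses 72 Da.

This afternoon, extract 692.20, 701.20 and 710.21 with windows of about 0.1 m/z. The heaviest would dominate had you added dehydratase and LazC together after the azoles. Also extract the leader amide, and search ±100 m/z around the 4+ precursor for stalled material. Locate the extra dehydration by MS/MS.

For native lactazole, repeat with every enzyme present from the outset, overnight at 25 °C, and match retention time and fragmentation to an authentic standard.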